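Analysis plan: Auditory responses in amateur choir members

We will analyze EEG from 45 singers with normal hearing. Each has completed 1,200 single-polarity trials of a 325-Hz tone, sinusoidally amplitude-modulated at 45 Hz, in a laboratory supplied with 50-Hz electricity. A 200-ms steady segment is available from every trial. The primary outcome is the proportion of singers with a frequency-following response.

The response is generated by phase locking to the 325-Hz carrier or its sidebands at 280 and 370 Hz. Because healthy listeners may register at a sideband alone, a carrier-only outcome risks underestimating the proportion.

None of these frequencies is a mains harmonic, so all three will be examined in each singer's time-domain average. Power relative to the mean of 20 nearby noise bins will be referred to F(2, 40). Any p below 0.05/3 will define a responder, and non-detection will require three failures. Sideband-only cases will be retested, since their repeatability is uncertain.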